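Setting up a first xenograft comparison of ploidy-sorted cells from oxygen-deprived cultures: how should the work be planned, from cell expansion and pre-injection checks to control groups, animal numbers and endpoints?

Start with a pilot of about five mice per group, under approved animal protocols, to estimate take rate and variance.

1. Expand fractions equally and briefly, ideally from three independent sorts.
2. Confirm STR identity, mycoplasma and rodent pathogen status, and viability above 90%. Check every fraction's ploidy after sorting and just before injection. Depending on the line, diploids sorted after severe hypoxia may become tetraploid-like over several passages in normal oxygen.
3. Compare low and high fractions with mock-sorted hypoxic cells and passage-matched normoxic low and high fractions. Use the never-hypoxic diploids as your reference, since drift in the exposed ones could hide an effect.
4. Inject 1 to 5 million cells subcutaneously in 100 µL of 50% Matrigel into NSG or nude mice, randomizing across cages.
5. Power the main study from the pilot, expecting 8 to 12 mice per group.
6. Measure blind twice weekly, with growth rate as the primary endpoint. Euthanize at approved limits, typically 1,500 mm³, ulceration or 20% weight loss, and save tumor for ploidy and histology.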